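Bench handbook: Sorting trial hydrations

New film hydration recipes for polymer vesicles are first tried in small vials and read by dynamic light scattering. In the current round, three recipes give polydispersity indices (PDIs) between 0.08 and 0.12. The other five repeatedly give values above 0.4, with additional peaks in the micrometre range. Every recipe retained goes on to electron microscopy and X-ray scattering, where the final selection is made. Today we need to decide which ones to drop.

The usual first move is to drop the high-PDI recipes, and here that is right. PDI fails when it is taken as proof of narrowness or used to order similar batches. This round only removes grossly broad samples, and later measurements choose the winner.

1. Drop the five recipes above 0.4, because repeatable values that high indicate breadth or aggregation.

2. Keep the other three on equal terms, because their small differences decide nothing.

3. Log each z-average and PDI so that the decision is traceable, and send the three on as usual.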